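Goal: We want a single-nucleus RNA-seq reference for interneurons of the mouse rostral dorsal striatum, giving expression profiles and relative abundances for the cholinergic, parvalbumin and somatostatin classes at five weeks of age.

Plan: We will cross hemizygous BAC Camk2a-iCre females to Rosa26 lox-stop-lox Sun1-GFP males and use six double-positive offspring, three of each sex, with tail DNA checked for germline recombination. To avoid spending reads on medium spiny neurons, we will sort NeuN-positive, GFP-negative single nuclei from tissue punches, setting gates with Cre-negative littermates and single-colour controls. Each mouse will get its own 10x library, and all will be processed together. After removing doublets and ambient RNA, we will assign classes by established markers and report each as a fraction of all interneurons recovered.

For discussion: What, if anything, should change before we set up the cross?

Medium spiny neurons make up about 95 percent of striatal neurons, and each class we want is only around one percent. If Cre missed a tenth of the spiny neurons, they would still outnumber interneurons about two to one in our GFP-negative gate. That would waste reads, but we could recognise and remove them afterwards.

The opposite error is harder to repair. Our reporter records any sufficient burst of Cre permanently, so weak or transient Camk2a-driven expression during those five weeks could turn an interneuron green. Low Camk2a in mature interneurons does not guarantee that this transgene spares them. If three classes were equally common and half of one were labelled, its share among them would fall from a third to a fifth, and its remaining nuclei might be an unrepresentative subset. Those lost cells would make up only about half a percent of the GFP-positive pool, so the sort would look perfectly normal.

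Tail DNA addresses germline recombination, but cannot reveal recombination confined to the brain. Cre-negative littermates and single-colour controls place the gate without telling us which cells cross it. All six mice would share the bias, so agreement among them would not reassure us. We do not know that this driver labels our interneurons, but the risk bears directly on the abundances we want to report.

We also have to ask how much we need the depletion. Recovering 15,000 neuronal nuclei per mouse would give us 90,000 overall, including roughly 4,500 interneurons. A class at one percent would contribute about 150 nuclei per mouse and 900 in total, with counting error near eight percent of its value in each animal. We can be fairly confident that this is enough for class-level profiles and proportions, though thin for rare subtypes. We would pay for more sequencing, but keep the same six libraries and save the breeding and driver validation.

We should therefore skip the cross and sequence all NeuN-positive nuclei from six wild-type mice, three of each sex, removing spiny neurons computationally. Our one precaution should be a generous NeuN gate, so that dimly stained interneurons are kept.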